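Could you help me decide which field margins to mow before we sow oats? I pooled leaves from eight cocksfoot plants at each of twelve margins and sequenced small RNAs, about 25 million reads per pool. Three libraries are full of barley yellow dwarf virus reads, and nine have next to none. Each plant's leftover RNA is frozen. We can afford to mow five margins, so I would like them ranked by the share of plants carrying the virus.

Build the ranking from individual RT-PCR tests. Viral small RNA yield depends on host silencing as well as virus abundance, so a nearly empty library could come from eight infected plants. Your three strong libraries cannot tell you what was detectable in the others.

Run RT-PCR on all twelve pools with positive and negative controls, and sequence the products. Test every plant in each RT-PCR-positive pool, whatever its read count. Rank margins by positives divided by eight, with binomial intervals, which will be wide. Until then, keep all nine quiet margins on your candidate list.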